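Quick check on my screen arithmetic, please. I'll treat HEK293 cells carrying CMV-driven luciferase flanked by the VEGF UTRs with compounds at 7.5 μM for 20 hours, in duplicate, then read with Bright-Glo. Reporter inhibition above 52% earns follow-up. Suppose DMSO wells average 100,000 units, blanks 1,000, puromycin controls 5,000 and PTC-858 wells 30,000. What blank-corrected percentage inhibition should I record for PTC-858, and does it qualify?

I first subtract the blank from both readings, which leaves 99,000 units for DMSO and 29,000 for PTC-858. The compound wells therefore retain 29.3% of the control signal.

Next I ask whether the assay has enough time and range to show such a drop. Firefly luciferase turns over in cells with a half-life of roughly a few hours, so 20 hours should clear most of the enzyme present before dosing. Puromycin bears this out, leaving 4,000 corrected units, or about 96% inhibition. PTC-858 sits well above that floor. Bright-Glo supplies excess substrate, and its signal decays over tens of minutes, whereas a plate takes only a few minutes to read. To miss the cutoff, the compound wells would need to read about 48,500 units, some 60% higher than observed, which is far beyond ordinary timing drift.

I also consider whether PTC-858 could dim the reporter through the CMV promoter, luciferase itself, general expression or toxicity. At 7.5 μM any of these could be large enough to produce the whole effect, and this plate cannot distinguish them from action through the VEGF UTRs. That would matter for a claim about mechanism. Your threshold, though, asks only whether reporter output falls enough to merit further work, so it changes neither the number nor the decision. A matched reporter lacking the UTRs and a viability assay belong in that follow-up.

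I would record 100 × (1 − 29,000/99,000), which is 70.7% reporter inhibition. That comfortably exceeds 52%, so PTC-858 qualifies.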